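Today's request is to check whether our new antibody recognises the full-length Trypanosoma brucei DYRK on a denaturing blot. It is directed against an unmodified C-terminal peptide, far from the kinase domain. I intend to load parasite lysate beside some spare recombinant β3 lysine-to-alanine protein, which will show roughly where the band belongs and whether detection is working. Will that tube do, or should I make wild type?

I should use the tube we have. It contains the full-length protein with the antibody's epitope intact, and that is all this lane requires.

I would think differently if it were the negative control in a phosphorylation reaction. For at least one divergent T. brucei DYRK, replacing that lysine spares about half the activity on a generic substrate in vitro. The mutant nevertheless mimics a knockout when expressed over the endogenous gene, which several nearly dead versions do not. Before calling our protein inactive, I would therefore assay it against wild type and a mock purification.

Here I am making no claim about catalysis. The protein goes straight into SDS sample buffer, and I only ask whether the antibody binds a band of about the right size. Any level of kinase activity would give me the same answer.

I will allow for the tag when comparing positions and load a few dilutions to avoid an overloaded standard. The blot goes ahead today with the spare mutant.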